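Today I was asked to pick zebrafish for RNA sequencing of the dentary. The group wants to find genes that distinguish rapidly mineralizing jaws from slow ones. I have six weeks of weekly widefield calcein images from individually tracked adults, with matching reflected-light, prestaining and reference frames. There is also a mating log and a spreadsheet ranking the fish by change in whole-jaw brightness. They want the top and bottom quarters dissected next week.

I should rebuild the ranking with the breeding tubercles excluded before anyone dissects a fish. Their dead keratin caps stain with calcein and lie inside those jaw outlines. Shedding can erase that signal in a day, and it returns only after 7–14 days. A fish that shed just before the first image could rank as fast, while one that shed before the last could rank as slow. We might end up sequencing bone sorted by the state of the skin. Subtracting week one will not help, because the contribution keeps changing.

First, I will register each animal's series and trace the disc and row of tubercles on each side, using both reflected light and fluorescence, whatever the sex.

Next, I will merge all six tracings into one exclusion zone and widen it until the glow has faded. This matters most, since a site that is dark one week may shine the next. My bone region will follow fixed landmarks outside that zone, and my background region will avoid it too.

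For each frame, I will calculate F = (mean bone − mean background) / mean reference. Stained F minus prestaining F gives that week's uptake, and I will rank on those values.

Then I will plot uptake beside tubercle brightness and mating dates. Parallel curves, abrupt one-sided dips or recoveries within a fortnight will send me back to the mask.

If too little bone remains, I need new confocal stacks of anesthetized fish, ventral side up, after a lateral look at the cones. I will fix the settings, use about one Airy unit, locate the surface by reflection, and remove the epidermis in each stack's orthogonal views before projection.

I do not know how large the bias is, and the correction is inferred from anatomy. I will compare the old and new rankings and check spare fish by cryosection and micro-CT.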